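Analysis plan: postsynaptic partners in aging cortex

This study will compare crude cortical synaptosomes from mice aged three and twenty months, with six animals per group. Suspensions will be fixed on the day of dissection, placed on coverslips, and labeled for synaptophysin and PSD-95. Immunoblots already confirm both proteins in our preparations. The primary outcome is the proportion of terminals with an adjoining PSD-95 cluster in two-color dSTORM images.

An imaged pair arises either when a synapse survives homogenization or when unrelated particles meet afterward. Formaldehyde promotes such joining in suspension, even after short, cold exposure and glycine. Discarding large objects would leave false pairs uncorrected, so we will address them during preparation.

We will fix in PBS with 2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, then quench in 50 mM glycine for 30 minutes at 4°C. The negatively charged particles will attach to positively charged, aminosilane-treated glass for one hour without centrifugation. Because unfixed material also aggregates, both groups will undergo minimal pelleting and waiting.

Support for EGS is qualitative, so three checks will precede the age comparison. Brightfield sizes should match those of unfixed material at equal density. Pairing should stay level across dilutions around our chosen loading. Since neither check excludes existing aggregates, we will also mix separately dyed aliquots before processing and count two-color particles at each age.

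We will then compare paired fractions, treating each mouse as one observation, and withhold interpretation if aggregation could explain the difference.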